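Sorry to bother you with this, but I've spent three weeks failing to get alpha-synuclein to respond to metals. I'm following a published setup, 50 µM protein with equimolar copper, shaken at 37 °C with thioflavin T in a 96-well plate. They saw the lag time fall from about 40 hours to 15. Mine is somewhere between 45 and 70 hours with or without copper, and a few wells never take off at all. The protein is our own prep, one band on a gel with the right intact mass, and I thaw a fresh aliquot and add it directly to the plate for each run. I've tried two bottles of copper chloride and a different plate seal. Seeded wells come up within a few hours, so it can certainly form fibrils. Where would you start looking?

I'd start with what comes along in that thawed aliquot.

1. Leftover EDTA could mask the copper, while oligomers from freezing make lag times erratic. Run size exclusion into chelator-free buffer and plate the monomer immediately.
2. Your buffer may bind or precipitate copper, especially Tris or phosphate. Match the paper exactly, or try 20 mM MOPS at the same pH and salt.
3. Dead wells suggest weak nucleation, which seeding bypasses. Add one glass bead per well, shake at about 600 rpm and check the plate type matches theirs.

Compare fresh monomer with thawed stock, with and without copper, using six wells each. Copper can quench thioflavin T, so confirm endpoints by pelleting. If nothing changes, check whether both proteins share their acetylation state, since N-terminal acetylation weakens copper binding.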